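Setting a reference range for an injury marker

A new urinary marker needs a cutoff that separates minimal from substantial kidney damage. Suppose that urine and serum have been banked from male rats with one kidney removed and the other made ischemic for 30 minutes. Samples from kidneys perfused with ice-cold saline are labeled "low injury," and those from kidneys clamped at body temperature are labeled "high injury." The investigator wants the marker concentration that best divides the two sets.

A cutoff is only as good as its labels, and these may be reversed. Rats usually begin recovering from such a short warm clamp by day 3. Cold saline can raise the creatinine peak and leave necrosis through day 5, so a sound marker could appear to run backward.

Establish the injury before fitting anything.

1. Plot creatinine and urea at baseline and on days 1, 3 and 5 for each treatment.
2. Have tubular necrosis scored blind, especially on days 3–5, when the groups separate best.
3. Relabel each animal by its measured damage, and derive the cutoff from those labels.
4. Add shams as the uninjured reference. If a gently flushed group is needed, use histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C.

The choice of fluid outweighs its temperature. Saline does similar harm at 15 °C, while HTK injures less and performs best at 4 °C, although it has not been shown to beat no flush. This pattern rests on small groups of male rats and varies between laboratories, so use the first two steps to verify it locally.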